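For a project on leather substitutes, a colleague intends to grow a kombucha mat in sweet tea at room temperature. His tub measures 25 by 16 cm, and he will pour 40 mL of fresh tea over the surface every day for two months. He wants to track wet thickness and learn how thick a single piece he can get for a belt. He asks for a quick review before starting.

A thick mat of top-fed cellulose can really be a pile of sheets with no bond between them. That is what Komagataeibacter xylinus makes in still Hestrin-Schramm medium at 28 °C, where adding just 1 mm a day submerges the floating pellicle. In that system, mesh anchored at the original surface yields one slab instead. His 40 mL over 400 square centimetres is also 1 mm, so he could record a promising thickness and have nothing fit for a belt.

Whether a mixed culture in tea behaves likewise is unproven, but the same arrangement is the place to start. He should clamp 1 mm stainless steel mesh at the surface of the inoculated tea, let the first mat form in it, and only then begin the daily 40 mL, leaving the mesh where it is. In the pure culture, that aperture gives attachment, unlike 0.18 mm, and loses less on peeling than 2 mm.

He should set up the tub this way, cut the mat after about two weeks, and commit to a two-month run if its layers don't slide apart.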